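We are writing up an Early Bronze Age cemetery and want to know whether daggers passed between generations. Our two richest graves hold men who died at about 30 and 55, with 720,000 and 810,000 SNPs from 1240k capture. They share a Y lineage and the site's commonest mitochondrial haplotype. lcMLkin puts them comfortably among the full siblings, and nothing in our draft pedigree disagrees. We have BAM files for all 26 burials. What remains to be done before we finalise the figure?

Your inheritance argument depends on whether these men are brothers or father and son, and that is still open. An inflated k0, the proportion of the genome with neither copy shared by descent, can carry a father and son into lcMLkin's sibling cluster at coverage like yours. No error rate is established, and a wrong tree need not produce an obvious contradiction. Make two checks routine for all your first-degree links.

First, look at shared segments. Both men clear the guideline of roughly 500,000 SNPs, so run GLIMPSE on each qualifying burial individually, followed by ancIBD. Keep segments above 12 cM and graph count against total length for all pairs. A few very long blocks spanning virtually all the autosomes indicate father and son. More numerous blocks spanning around three quarters indicate brothers.

Second, trace pseudo-haploid mismatch along the chromosomes, which avoids imputation. In each 1 Mb window, divide mismatches by the n overlapping SNPs to get p. Take the mean of unrelated burials as b, and merge windows until the standard error, sqrt(p(1−p)/n), is much smaller than 0.25b. Either relationship averages 0.75b, so read the shape. Father and son give a level trace, whereas brothers give plateaus at 0.5b, 0.75b and b. Secure pairs of each kind with comparable coverage will show you how much noise to expect.

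When the checks concur, use their answer whatever k0 says. Mark discordant or sparse pairs as first degree without specifying the type.

Brothers go on one row of the figure, and father and son on adjacent rows. The man who died at 55 could be the son, so seek direction from relatives. Barring inbreeding, only the son is related to his mother's kin. Without such evidence, leave the link undirected. Finally, screen runs of homozygosity for close inbreeding and confirm that the figure predicts each burial's relatedness to all the others.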